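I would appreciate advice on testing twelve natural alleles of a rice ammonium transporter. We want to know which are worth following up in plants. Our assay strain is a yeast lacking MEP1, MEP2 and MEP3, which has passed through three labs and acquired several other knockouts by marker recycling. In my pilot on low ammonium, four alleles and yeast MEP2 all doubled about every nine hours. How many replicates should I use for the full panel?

Find out whether MEP2 brings this strain anywhere near wild-type growth before you add replicates. A host with that history may have an unrelated defect that sets the nine-hour doubling time. Any transporter supplying enough nitrogen for that pace would look the same, and replication would only measure the host's limit more precisely.

First, put the true parent, the MEP2 transformant and an empty-vector transformant in identical low-ammonium medium. Take the slope of ln(OD) against time while growth is exponential. Recovery is the MEP2 slope divided by the parental slope. If the parent doubled in three hours, for example, recovery would be only one third.

Next, if the gap is large, delete just the three MEP genes with Cas9 in a vigorous parent and remove the guide plasmids. Start this in parallel if you edit yeast routinely. Measure recovery again, since expression or plasmid burden could also explain slow growth.

Finally, test all twelve alleles in the validated host, including the pilot four. If they remain indistinguishable, measure uptake directly.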